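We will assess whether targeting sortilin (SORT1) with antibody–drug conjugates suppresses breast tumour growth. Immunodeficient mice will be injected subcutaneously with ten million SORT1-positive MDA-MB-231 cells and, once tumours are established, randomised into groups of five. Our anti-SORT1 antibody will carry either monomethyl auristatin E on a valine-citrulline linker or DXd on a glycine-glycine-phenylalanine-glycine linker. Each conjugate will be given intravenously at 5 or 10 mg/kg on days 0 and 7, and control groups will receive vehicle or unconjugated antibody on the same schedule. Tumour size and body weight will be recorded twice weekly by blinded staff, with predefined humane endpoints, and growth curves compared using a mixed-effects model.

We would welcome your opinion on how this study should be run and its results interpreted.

Randomisation, blinding and the analysis are sound, but neither control carries a payload. Could the conjugates suppress tumours without binding SORT1? At 5–10 mg/kg, that is realistic. Mouse plasma carboxylesterase cleaves valine-citrulline linkers, and although the DXd linker is more stable, both conjugates can accumulate passively in tumours and release membrane-permeable drug after nonspecific uptake. This would inflate the apparent benefit of targeting, perhaps differently for each payload.

As designed, the study can show antitumour activity but cannot attribute it to SORT1. Add non-binding isotype conjugates matched for linker, payload, drug-to-antibody ratio, dose and schedule, and credit targeting only with the suppression beyond those controls.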